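A hasty breeder would take the least stunted Arabidopsis families to be the best at keeping out Verticillium fungus. They can be the most heavily colonised. Development time is probably responsible, since slow families tend both to lose more height and to carry less fungus.

Walking tests can likewise reverse a ranking. Among mice with spinal compression, a group that swims and balances better may walk with shorter, wider steps, probably to protect painful paws. Both measures are tied to a second trait that varies between the groups.

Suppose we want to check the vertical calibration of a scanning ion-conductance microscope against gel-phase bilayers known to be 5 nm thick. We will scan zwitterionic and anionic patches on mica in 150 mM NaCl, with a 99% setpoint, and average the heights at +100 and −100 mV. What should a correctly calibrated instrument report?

The standards match in thickness but differ in another property that the instrument detects, so their readings need not match. Charge corresponds to development time or pain, acting through the standoff, the distance at which the pipette halts. Unlike those links, this one is established and its direction known. Expect the zwitterionic patches to average nearly 9 nm and the anionic ones about 3 nm. Adjusting the scanner to either would spoil a good calibration.

The average fails because standoff is largest near zero charge and declines towards both positive and negative values. Reversing the bias roughly mirrors that curve, leaving highly charged surfaces low. The height at −100 mV minus that at +100 mV is useful for another purpose: multiplied by 5.8, it converts nanometres to approximate charge contrast in mC/m². For calibration, find a bilayer stacked on another of the same lipid, confirm that the step vanishes in the difference image, and compare its height with atomic force microscopy at about 100 pN.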